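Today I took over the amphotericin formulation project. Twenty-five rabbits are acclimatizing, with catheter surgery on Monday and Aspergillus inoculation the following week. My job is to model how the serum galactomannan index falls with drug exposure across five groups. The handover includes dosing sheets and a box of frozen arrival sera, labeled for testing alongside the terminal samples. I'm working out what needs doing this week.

Each index will combine antigen from the infection with whatever signal the rabbit brought along. That background can exceed 3 and persist, so a cured animal could look untreated, and I couldn't reliably subtract my way out.

That box gets assayed before Monday, then. I'll provisionally set the limit at 0.5, rebleed any rabbit above it, and request substitutes for those still positive. Within a day before inoculation I'll retest, assigning groups only after seeing the numbers. I can't predict from the scant evidence whether ours are affected, but one plate should show me.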